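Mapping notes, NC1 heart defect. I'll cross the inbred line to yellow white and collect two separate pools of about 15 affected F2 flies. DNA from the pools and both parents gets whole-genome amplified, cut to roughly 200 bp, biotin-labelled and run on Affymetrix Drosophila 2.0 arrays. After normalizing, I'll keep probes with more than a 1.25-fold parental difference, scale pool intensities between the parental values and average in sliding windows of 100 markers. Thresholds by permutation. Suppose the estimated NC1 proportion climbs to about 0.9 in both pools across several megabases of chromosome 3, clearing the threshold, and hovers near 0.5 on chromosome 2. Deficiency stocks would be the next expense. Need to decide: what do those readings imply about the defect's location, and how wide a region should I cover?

Let's ask whether the arrays could invent this peak. Our pools contain mixed alleles and are amplified separately from the parents, so nonlinear hybridization and amplification bias won't cancel perfectly. But parental scaling removes most fixed probe effects, and averaging 100 markers suppresses scatter. An artefact would need to push megabases from 0.5 to 0.9 in both pools while sparing chromosome 2. That is unlikely, though we shouldn't treat 0.9 as exact.

Next we count crossovers. Males don't recombine, so 30 flies give us only 30 informative maternal meioses, or roughly one crossover per 3 cM. For a recessive defect, the intact paternal NC1 chromosome also lifts even distant parts of chromosome 3 towards 0.75. Smoothing blurs the summit further, and an inversion or nearby centromere would broaden it.

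We can conclude that a major, probably recessive contributor lies on chromosome 3, with no sign of a comparable one on chromosome 2. We should cover the whole several-megabase plateau and its shoulders, roughly 10 cM either side of the summit, which could mean 5–10 Mb or more. Let's start with large overlapping deficiencies crossed to NC1, then narrow down within those that uncover the defect.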